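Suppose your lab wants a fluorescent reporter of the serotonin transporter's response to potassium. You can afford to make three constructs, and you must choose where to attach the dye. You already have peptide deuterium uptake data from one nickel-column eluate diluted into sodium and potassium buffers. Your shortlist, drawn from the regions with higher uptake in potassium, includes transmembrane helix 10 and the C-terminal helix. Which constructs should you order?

Hold the order, because your shortlist may reflect imidazole from the column. Yes, both samples contained equal amounts. But in this transporter in detergent, imidazole can increase exchange in those regions in potassium while barely affecting them in sodium, so subtraction leaves its effect behind. That evidence is narrow, so check your preparation. Dialyze into each buffer, confirm ligand binding, and measure both ions with and without the original imidazole concentration at matched pH. Then choose your sites from the potassium-minus-sodium differences that exceed replicate error when imidazole is absent.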